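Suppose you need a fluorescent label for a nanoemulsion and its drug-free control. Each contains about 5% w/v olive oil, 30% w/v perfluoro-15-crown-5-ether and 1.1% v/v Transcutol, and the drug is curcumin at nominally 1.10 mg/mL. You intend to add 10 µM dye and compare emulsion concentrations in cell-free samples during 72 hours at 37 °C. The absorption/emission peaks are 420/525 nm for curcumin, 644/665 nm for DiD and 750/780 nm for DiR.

Question 1. Do those wavelengths show that either dye will serve?

No. They suggest that curcumin should spare both, but the DiD emulsion can be fainter with curcumin, so its concentration would be underestimated. The DiR emulsion remains similarly bright, making DiR the preferred label here. The evidence is sparse and the cause unsettled. Curcumin might quench the spectrally nearer dye, or a faint batch might contain less intact dye, whether because of the drug or an accident of handling. Neither behavior is established for other recipes, or in cells or animals.

Question 2. How would you find out whether your two emulsions are equally bright?

For every candidate dye, make both emulsions at least twice, all on the same day from the same dye stock. Use the oil and dye concentration you intend to keep, hold everything else constant, and store the batches under identical conditions. Measure them in one session, undiluted and diluted 1:2, 1:4, 1:8 and 1:16 with water. At each dilution, calculate R = loaded signal / drug-free signal. A dye passes if R is 1 within batch variation. This is informative whatever causes the dimming. If you are obliged to use a dye that fails, begin by trying a calibration for each formulation.

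Question 3. Is a dye that passes ready for the incubation?

Not yet, because DiD and DiR both decline over 72 hours at 37 °C. Compare incubated samples with samples left at 4 °C. Substituting Miglyol 812 for olive oil lessens the decline for 25 µM DiR in curcumin emulsions, without stopping it. Where visible light is usable, 10 µM DiI loaded with DiR keeps its signal in either oil, though its response to curcumin would need testing. For this experiment, start with DiR, move to Miglyol to reduce the heat loss, and measure R again in the new oil before collecting data.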